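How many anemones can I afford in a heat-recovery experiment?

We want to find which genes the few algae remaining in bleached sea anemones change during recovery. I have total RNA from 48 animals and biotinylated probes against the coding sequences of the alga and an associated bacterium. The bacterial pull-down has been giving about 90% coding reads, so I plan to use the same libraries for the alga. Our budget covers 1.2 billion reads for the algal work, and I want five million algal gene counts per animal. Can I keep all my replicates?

Possibly, but change the libraries first. A clean bacterial capture does not predict a clean eukaryotic one. From total RNA, expect only 20-30% of alga-mapped reads to be countable, with much of the rest being multimapping rRNA. Bleached animals belong at the low end. Poly(A) selection before capture should bring you to about half.

Split each extract, capturing the alga from a poly(A)-selected library and the bacterium from a total RNA library. Share one library only if RNA is limiting. Then calculate:

Reads per animal = desired counts / (target-mapped fraction × coding fraction).

Suppose half your reads map to the alga. A coding fraction of 0.2 means 50 million reads each, or 24 animals. At 0.5, you need 20 million each, enough for 60 animals before allowing for duplicates. Total RNA may also reduce the mapped fraction, widening that gap.

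Experience differs between labs, so pilot your palest animal before fixing the design. Map against all three organisms together, retain multimappers so that rRNA stays visible, and redo the calculation with your own fractions.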